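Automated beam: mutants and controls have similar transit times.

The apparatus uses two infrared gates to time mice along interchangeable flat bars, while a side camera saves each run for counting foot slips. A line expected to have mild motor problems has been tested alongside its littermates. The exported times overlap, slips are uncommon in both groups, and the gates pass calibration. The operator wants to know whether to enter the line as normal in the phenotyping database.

Possible cause: The gates register passage regardless of posture. A mouse that straddles the bar and drags itself forward can trigger them at the same interval as one that walks. Gripping the edges might also reduce slips, although that is an inference.

What to do:

1. Choose several widths, such as 12, 10, 8 and 6 mm, and verify with controls that they cover easy through difficult. A deficit may show only midway through the series or only on the narrowest bar.
2. If new runs are needed, train for two days and record three per width, widest first, with the underside and hindlimbs in view.
3. Assign every run a category, using preset definitions and coded identities. This step matters most. Enter "walk" for stepping on top with the belly clear, "crawl" for belly dragging or edge clasping, and "fail" for a fall, jump or rescue. Include runs that never tripped the second gate.
4. Compute walking success as walked runs divided by attempted runs. Classify each mouse by whether most of its runs were walks, and apply Fisher's exact test per width at 0.05 divided by the number of widths.
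5. Tabulate time and hindlimb slips by category over a fixed central distance, such as 70 cm. Analysing walks alone can remove the worst affected mice.
6. Weigh the animals and test wire hanging, since heaviness or weakness could produce crawling.
7. Look for confirmation on a horizontal ladder, examining short steps, interlimb coordination and rhythm. Measure irregularity as CV2, the mean of 2|b − a|/(a + b) for consecutive step times a and b.

Interpretation: Extra crawling with unchanged times supports a deficit hidden by a switch of strategy. Enter "no impairment detected" only if style, failures, slips and times all match on challenging bars. Gate times alone establish only that speed did not detectably differ.

Limits: Evidence for masking rests on a single line, and results elsewhere are mixed. Test it on your apparatus by comparing crawled and walked runs on the same bar.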